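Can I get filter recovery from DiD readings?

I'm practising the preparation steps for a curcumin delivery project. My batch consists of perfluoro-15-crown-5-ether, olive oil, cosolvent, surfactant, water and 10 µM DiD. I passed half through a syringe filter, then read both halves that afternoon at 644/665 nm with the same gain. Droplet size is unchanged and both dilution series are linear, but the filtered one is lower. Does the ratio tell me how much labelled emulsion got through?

Your ingredient list contains no drug, and both samples come from one batch. Brightness comparisons become doubtful when a drug shares droplets with the dye in only one sample. Curcumin, for example, dims DiD despite absorbing far away from it. Here the droplets have the same recipe and no curcumin, so yes, use the ordinary calculation. Subtract the blank, fit each series against relative concentration, and calculate percent recovery as 100 × filtered slope/unfiltered slope. You can read the shortfall as labelled material lost during filtration.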